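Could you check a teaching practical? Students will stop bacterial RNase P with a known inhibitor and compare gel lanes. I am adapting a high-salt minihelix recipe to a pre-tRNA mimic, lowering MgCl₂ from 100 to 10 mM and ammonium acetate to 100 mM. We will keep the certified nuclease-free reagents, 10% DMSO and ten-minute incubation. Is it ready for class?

Stray ribonuclease is everyone's first concern, and your certified reagents address it. I would look instead at the concentrated additive left over from the old recipe, since anything that swamps the reactants can interfere through quite weak contacts. A stabiliser that builds up around a purified ion channel can make it look blocked with or without its activator, probably by taking the binding site.

DMSO could similarly leave both your lanes largely uncut, so students would see no inhibitor effect. RNase P can handle 30% with a minihelix in high magnesium and salt, but only about 2% in your new conditions. Rehearse at 0, 0.5, 1, 2, 5 and 10%, and use a level that preserves the solvent-free rate. If the inhibitor needs more, try dissolving it in PEG 200, check solubility and tolerance, and reset the incubation time in that solvent.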